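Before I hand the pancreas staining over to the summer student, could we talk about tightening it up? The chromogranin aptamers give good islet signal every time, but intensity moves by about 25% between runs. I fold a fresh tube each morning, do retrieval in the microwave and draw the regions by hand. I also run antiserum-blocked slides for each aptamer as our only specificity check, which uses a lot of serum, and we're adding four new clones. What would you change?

I'd change the retrieval first, since microwave heating is the likeliest source of that 25%, and then move most of the specificity testing off the antiserum.

1. Use a pressure cooker or water bath with a fixed buffer volume, slide count and cooling time. Try 20 minutes at 95 to 97 °C in your current buffer, then 20 minutes cooling, and compare with the microwave on adjacent sections.

2. Keep folding fresh, but use single-use aliquots and a thermocycler program matching your current method. Fix the staining time and temperature too.

3. Include a section from one reference block in every run, and lock the imaging settings. Normalise to that section, and stain groups you want to compare together.

4. Replace hand drawing with a saved QuPath classifier or Fiji macro, subtracting nearby acinar background. Ideally, define islets with an independent marker such as synaptophysin, so dim ones aren't missed.

5. Make a scrambled oligo with the same label and a no-aptamer slide your routine negatives. Do the antiserum block once per clone, alongside normal serum at the same dilution. A hydrophobic pen ring brings the volume down to about 50 µL for a small section.

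6. Titrate each new clone at roughly half, once and twice your usual concentration, and check it against chromogranin antibody on an adjacent section. Preincubation with about a 50-fold molar excess of its target, left in during staining, is a useful serum-free check. It should dim that clone but not an unrelated aptamer.

7. Don't reject a clone just because the antiserum fails to block it, since a polyclonal can leave part of even a short peptide uncovered. To check, capture the antibodies on protein A beads and measure aptamer binding by qPCR, with and without target loaded. More binding with target supports a separate epitope.

Before handing over, stain the reference block on three separate days, aiming for variation of around 10 to 15%. If it is still near 25%, reimage one slide across sessions to separate microscope drift from staining. Then have the student do one run beside you from the written protocol, which will expose the steps you do without thinking.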